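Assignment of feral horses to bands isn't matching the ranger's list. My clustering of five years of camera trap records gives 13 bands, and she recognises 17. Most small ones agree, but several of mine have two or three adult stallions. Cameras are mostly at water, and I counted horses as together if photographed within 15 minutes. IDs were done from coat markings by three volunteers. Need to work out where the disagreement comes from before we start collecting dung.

Most likely your 15 minute rule is merging bands that queue or overlap at water. That would give you both fewer bands and extra stallions. Some bands really do have several stallions, though, so that alone doesn't prove an error.

The quickest check is to cross-tabulate your membership against the ranger's, horse by horse, using only the latest year. If your large clusters split neatly into her bands, it's a merging problem. I'd work through the causes in this order:

- Shared water can join separate bands. Rerun with windows of one, two and five minutes, using arrivals where possible, and check that successive photographs aren't chaining into one long event. Real bands should hold together at short windows and on cameras away from water. Try dropping the busiest dry season days too.
- Pooling five years can combine a stallion with his successor, or link bands through mares that transferred. Plot each stallion's dates with the mares. If they follow one another without overlapping, cluster by year or season. Check also for colts that have since matured and left.
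- Bachelors trailing a band can be counted as members. Cluster the adult mares alone, then add stallions according to how consistently they arrive and leave with them. Ask whether her 17 includes bachelor groups or bands that rarely pass your cameras.
- Misidentification can create false links, especially among plain bays. Have all three volunteers and the ranger independently score about 100 images, concentrating on horses that bridge bands, and drop uncertain identifications.

Don't tune the settings until you get 17, since her list may also be out of date. Settle any remaining disputes by watching those horses with her away from water on two or three separate days.

You can start collecting from the agreed bands now. Label dung by individual, with a photograph of the horse seen producing it, so band assignments can be corrected later. Avoid stud piles, which several stallions may use.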